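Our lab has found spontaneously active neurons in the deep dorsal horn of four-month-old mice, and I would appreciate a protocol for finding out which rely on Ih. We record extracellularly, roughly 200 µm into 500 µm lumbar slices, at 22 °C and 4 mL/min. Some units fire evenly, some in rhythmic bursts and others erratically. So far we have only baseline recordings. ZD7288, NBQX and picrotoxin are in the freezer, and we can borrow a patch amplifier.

Build the experiment around a 90-minute application of ZD7288. In slices like yours, 10 µM can take 70–90 minutes to eliminate nearly all Ih, probably partly because it reaches deep cells slowly. The 10–20 minutes familiar from thinner, warmer preparations can leave dependent neurons firing, and even an hour may fall short.

1. Borrow the amplifier to check this timing, since it rests on very few cells. Voltage-clamp a few neurons at your recording depth, temperature and flow. Deliver 1.5-second steps from −60 to −130 mV before and throughout drug application, taking Ih as steady-state minus instantaneous current.

2. Plot 1 − I(t)/I(baseline) and choose the time when it plateaus near one. Do not substitute a plateau in firing, which can occur during partial block. If patching proves impractical, use 90 minutes.

3. Begin each extracellular experiment with a stable baseline during minutes 0–10.

4. Apply 5 µM NBQX and 20 µM picrotoxin during minutes 10–40, taking the control rate from minutes 35–40. Expect most erratic units to become quiet. Without this step, silencing by ZD7288 could simply reflect lost input.

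5. Add 10 µM ZD7288 during minutes 40–130, retaining both synaptic blockers. Measure firing during minutes 125–130, or shift this window to suit your calibration.

6. Score a unit as inhibited if it falls to 20% of control or less. Analyze regular units separately, defining them by an interval standard deviation divided by mean below 0.5. For bursting cells, use the intervals between burst onsets.

7. Run vehicle slices for the same duration to assess rundown, and follow spike waveforms so that you do not mistake a lost unit for a silenced one.

Describe silencing as support for Ih dependence, without claiming proof, because lengthy exposure can affect other channels and transmitter release. Recalibrate if you change thickness, temperature, recording depth or concentration.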